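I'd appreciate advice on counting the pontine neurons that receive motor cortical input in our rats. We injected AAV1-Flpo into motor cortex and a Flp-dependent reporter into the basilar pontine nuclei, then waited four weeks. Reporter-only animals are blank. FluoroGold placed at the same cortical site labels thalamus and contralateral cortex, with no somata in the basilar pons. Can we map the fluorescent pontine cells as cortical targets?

Yes, go ahead with ordinary counting. Direction becomes ambiguous when the counted region projects back to the injection site, because AAV1 also moves retrogradely. One then compares the labeled cells' distribution with those of anterograde terminals and a retrograde tracer. Such designs can still work: AAV1-Flpo at 7 × 10^12 vg/mL in rat external pallidum appears to label mainly striatal recipients, although mixed results across labs make a local check necessary.

Your FluoroGold labeled the expected cortical inputs and left the basilar pons empty, consistent with this pathway running one way. There is no return projection to separate out, so you don't need that comparison. Your blank controls also argue against reporter leak.

Confirm the injection placements, outline the pontine nuclei, and count somata in regularly spaced sections within the reporter's spread. Summarize by rat. Describe the cells as putative motor cortical recipients labeled by anterograde transsynaptic spread, remembering that the virus reaches only some targets. Use optogenetic recording if you need proof for individual neurons.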